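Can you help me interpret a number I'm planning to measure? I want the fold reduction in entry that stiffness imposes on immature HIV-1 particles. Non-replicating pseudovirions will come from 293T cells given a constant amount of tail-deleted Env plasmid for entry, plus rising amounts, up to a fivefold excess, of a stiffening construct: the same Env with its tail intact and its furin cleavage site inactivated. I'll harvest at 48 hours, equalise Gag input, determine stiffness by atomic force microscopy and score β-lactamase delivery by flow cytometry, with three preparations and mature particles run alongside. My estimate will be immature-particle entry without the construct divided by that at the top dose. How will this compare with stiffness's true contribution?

Your ratio measures the contribution of stiffness only if the added construct affects entry by no other route. Env assembles into trimers in the endoplasmic reticulum, and your two versions have essentially the same ectodomain, so they should form mixed trimers. Uncleaved subunits cannot release their fusion peptides, and they will impair the trimers they join.

At your doses, this is a large effect. With equal expression per plasmid and random assembly, a fivefold excess leaves one subunit in six cleavable, so only roughly 0.5% of trimers would be made entirely of your entry Env. Mixed trimers may retain some activity, but entry should still fall substantially even if stiffness does nothing. Equalising Gag won't correct this, and atomic force microscopy will show stiffness rising as entry falls either way, because both follow construct dose.

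The mature particles are your best check. They should remain comparatively soft, so lost entry there would expose direct interference. Dividing the immature fold reduction by the mature one gives a rough correction, provided Env incorporation and interference are similar in both and the signals stay above background. A cleaner design would stiffen particles with a membrane-anchored tail lacking the Env ectodomain, then confirm that Env incorporation and mature-particle entry are unchanged.

As planned, your number will overestimate the fold reduction due to stiffness, possibly by a wide margin, because it also includes inhibition of Env itself.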